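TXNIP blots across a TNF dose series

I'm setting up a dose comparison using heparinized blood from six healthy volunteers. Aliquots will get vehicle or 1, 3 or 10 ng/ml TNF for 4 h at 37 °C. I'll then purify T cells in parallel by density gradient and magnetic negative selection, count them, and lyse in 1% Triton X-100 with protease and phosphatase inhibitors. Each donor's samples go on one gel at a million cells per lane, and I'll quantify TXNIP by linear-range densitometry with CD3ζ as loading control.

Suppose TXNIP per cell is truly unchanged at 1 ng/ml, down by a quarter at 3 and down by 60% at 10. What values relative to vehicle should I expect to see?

With equal cell numbers and linear detection, the normalized signal should follow TXNIP per cell, giving 1.0, 0.75 and 0.40 relative to vehicle.

That could be distorted if CD3ζ itself changed with dose, since it is a signalling protein that can be downregulated. However, its loss is mainly associated with T cell receptor engagement or inflammatory exposure lasting days, and four hours of TNF without antigen should change it little. Effects of incubation, purification and Triton extraction are shared with each donor's vehicle sample, so they largely cancel. Even a 10% fall in CD3ζ at the top dose would only move 0.40 to about 0.44. Hiding that decrease would require a 60% loss, which would be obvious in lanes loaded with a million cells each.

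The straightforward expectation therefore holds. Expect about 1.0 at 1 ng/ml, 0.75 at 3 ng/ml and 0.40 at 10 ng/ml, with ordinary blot scatter making the middle decrease clearer in the six-donor mean than in any single donor.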